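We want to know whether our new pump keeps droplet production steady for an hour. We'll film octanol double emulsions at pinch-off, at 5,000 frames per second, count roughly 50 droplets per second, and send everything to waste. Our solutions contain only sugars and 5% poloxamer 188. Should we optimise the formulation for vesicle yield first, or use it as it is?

Missing droplets between frames would be the usual concern, but you have about a hundred frames for each. Your mixture does resemble a troublesome one, in which abundant stabiliser surrounds a thinning film and may tear it, possibly through uneven tension. Without glycerol, 5% poloxamer can burst vesicles as their octanol separates. Labs' results are mixed, so anyone collecting vesicles should check a small batch for dye retention.

That damage, however, requires the oil to withdraw, which happens downstream of pinch-off. Each droplet is already counted by then, and your answer is the same whether it survives or not.

Use the solutions as they are. Hold the pump settings constant, record short clips throughout the hour, and plot droplets per second against time.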